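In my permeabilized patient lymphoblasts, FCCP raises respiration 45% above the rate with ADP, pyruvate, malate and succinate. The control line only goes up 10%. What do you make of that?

My best bet is that the patient cells are limited by their phosphorylation system, meaning ATP synthase, the adenine nucleotide translocase or the phosphate carrier. They use about 69% of their electron transfer capacity with ADP, against 91% in the control.

Look at absolute rates per cell or citrate synthase activity first. A low ADP rate with a normal FCCP rate supports that interpretation, whereas a normal ADP rate with a high FCCP rate suggests extra respiratory chain capacity.

Two technical problems can mimic this: insufficient ADP and incomplete permeabilization, since FCCP reaches intact cells and ADP doesn't. On the next run, raise ADP to 5 mM or more, then add a little more permeabilizer before FCCP. If either closes the gap by raising the ADP rate, adjust your protocol. If it closes because the FCCP rate falls, you may have added too much permeabilizer, which could hide a real defect. Titrate FCCP in 0.25 to 0.5 µM steps for each line too, since overshooting could hide the control's reserve.

If the difference holds across three independent cultures and against several control lines, I'd examine complex V by blue native PAGE and oligomycin-sensitive ATPase activity, and sequence MT-ATP6, MT-ATP8 and nuclear candidates such as TMEM70. Normal ATP hydrolysis doesn't exclude a synthesis defect, but if all of those are clean, turn to the carriers.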